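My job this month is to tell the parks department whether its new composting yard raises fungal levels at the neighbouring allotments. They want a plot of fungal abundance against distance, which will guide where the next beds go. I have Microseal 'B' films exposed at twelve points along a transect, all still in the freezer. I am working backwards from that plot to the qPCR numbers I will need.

The distance curve means something only if the trapped DNA reaches the reaction. Washing the films in ethanol or acetone and extracting what dries down could turn every point negative, and I might wrongly report that the yard contributes nothing.

So the films go into the bead tubes. This brand's glue survives the treatment. I will beat loosely folded 3 × 1 cm strips in lysis buffer and purify the lysate. Before plotting anything, I want spores dried onto spare film to give about the same copy number as an equal aliquot extracted alone.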